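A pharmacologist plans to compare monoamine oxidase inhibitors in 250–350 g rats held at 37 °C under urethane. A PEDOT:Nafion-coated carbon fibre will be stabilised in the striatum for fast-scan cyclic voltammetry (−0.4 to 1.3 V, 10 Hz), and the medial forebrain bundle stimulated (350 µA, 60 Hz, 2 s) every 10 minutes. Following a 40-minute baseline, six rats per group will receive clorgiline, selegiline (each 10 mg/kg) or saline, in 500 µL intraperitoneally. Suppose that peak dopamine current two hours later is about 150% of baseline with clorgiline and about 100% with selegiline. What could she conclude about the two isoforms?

Let's follow the dopamine. It is made in the terminal cytosol, where it is either packaged into vesicles or oxidised by MAO. Stimulation releases some, a little reaches our fibre, and the transporter recovers most within seconds. Our peak therefore reflects release against uptake, and MAO inhibition raises it mainly by sparing dopamine for packaging.

Some escaped dopamine becomes 3-methoxytyramine, which is electroactive and accumulates when MAO is blocked. Could that supply our extra 50%? It would have to appear within seconds of stimulation, whereas it builds slowly and is largely removed by background subtraction. Nafion also suppresses interference from changing levels of anionic DOPAC.

Another portion enters astrocytes, where much of the MAO-B sits. That dopamine has left the releasable pool, so we could block its breakdown and see little change in the peak. This limits what the null result means.

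Now consider the drugs. At 10 mg/kg, neither is perfectly selective, and selegiline yields l-methamphetamine and l-amphetamine. To hide a large MAO-B contribution, these side actions would have to depress the peak by a matching amount. Partial MAO-A inhibition and slowed uptake would tend to raise it, making cancellation unlikely. Any MAO-B inhibition by clorgiline is also a poor explanation for its effect, since selegiline did nothing.

Provided the saline group stays near baseline, she can reasonably conclude that MAO-A is the main isoform acutely limiting evoked dopamine in anaesthetised rat striatum. MAO-B makes no detectable contribution to that signal at two hours, although we have not measured total dopamine breakdown.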